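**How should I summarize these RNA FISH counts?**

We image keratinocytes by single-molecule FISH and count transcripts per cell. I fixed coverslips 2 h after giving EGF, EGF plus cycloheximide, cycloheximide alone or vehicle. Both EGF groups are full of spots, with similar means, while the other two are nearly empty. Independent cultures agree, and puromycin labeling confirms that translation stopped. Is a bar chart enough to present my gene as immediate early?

**Best answer**

You need coverslips fixed earlier before you can use that label. Spot counts tell you how much RNA is present at fixation, and two cultures can reach the same count by different routes. A gene can lose half its induction at 1 h under cycloheximide and draw level by 2 h. The likely reason is that the drug also activates stress kinases and stops feedback repressors being made, so RNA keeps building up. Reproducible counts, your puromycin check and nearly empty drug-only cells are all compatible with that.

1. Fix EGF-treated cells at 0.5, 1, 2 and 4 h to see when spots first increase.
2. Repeat your four treatments at that time and a later one. Try 20 μM cycloheximide, starting 10 minutes before EGF, with equal total exposure for the drug-only coverslips.
3. For each culture, take the unlogged mean spots per cell for vehicle (U), EGF (S), drug (C) and both (B). Wherever EGF gives significant induction, compute inhibition as 1 − (B − U)/(S − U).
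4. Recompute it as 1 − (B − C)/(S − U), which treats the drug's own effect as additive. Flag the gene if its class changes.
5. Call it immediate early if inhibition stays under 20% from the first rise, counting negative values. Early inhibition of 20–80% makes it probable second phase, whatever happens later. Above 80%, with no effect of the drug alone, it is clear second phase.
6. Graph all four groups against time and look for a lag followed by recovery.

Immediate early genes often overshoot with cycloheximide by 2 h, so your equal counts deserve a closer look. The cutoffs are conventions, and the evidence for catch-up comes from a different cell type, so let your own curves decide. For now, write "cycloheximide-resistant at 2 h, class unresolved" in the legend.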